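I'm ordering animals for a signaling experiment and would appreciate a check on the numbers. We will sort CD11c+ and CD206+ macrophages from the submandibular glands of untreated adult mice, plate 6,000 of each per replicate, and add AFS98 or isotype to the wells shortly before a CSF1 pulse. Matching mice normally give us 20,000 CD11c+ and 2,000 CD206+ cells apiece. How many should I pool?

Most people would divide the cells needed by the rarer subset's usual yield, and that is right here. Yields become uncertain when mice receive AFS98 before harvest. CD11c+ cells then decline sharply, and CD206+ survival varies between labs, so you would need to check it with a pilot. Your antibody first meets the cells after sorting and cannot affect how many you collect. Allowing a 1.5 safety factor, 6,000 × 1.5 ÷ 2,000 is 4.5. Pool five mice per replicate, which also supplies ample CD11c+ cells.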